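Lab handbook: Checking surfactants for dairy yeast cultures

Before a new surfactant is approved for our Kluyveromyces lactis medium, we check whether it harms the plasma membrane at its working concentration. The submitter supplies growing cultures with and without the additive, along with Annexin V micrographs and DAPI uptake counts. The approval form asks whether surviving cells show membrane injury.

Annexin V patches arise at wounds and, in baker's yeast, at normal bud scars. Evidence is sparse, so check untreated K. lactis too.

1. Counterstain with Calcofluor white, because it reveals scars as rings.
2. Omit patches on rings but include those on chitin spots, because wounds gather chitin.
3. Record the percentage of cells with non-scar patches in each culture, since totals include healthy mothers.
4. Test DAPI entry with surfactant, 20 mM EGTA, both and neither, because calcium-dependent resealing can apparently conceal most wounds. High entry only with both supports injury.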